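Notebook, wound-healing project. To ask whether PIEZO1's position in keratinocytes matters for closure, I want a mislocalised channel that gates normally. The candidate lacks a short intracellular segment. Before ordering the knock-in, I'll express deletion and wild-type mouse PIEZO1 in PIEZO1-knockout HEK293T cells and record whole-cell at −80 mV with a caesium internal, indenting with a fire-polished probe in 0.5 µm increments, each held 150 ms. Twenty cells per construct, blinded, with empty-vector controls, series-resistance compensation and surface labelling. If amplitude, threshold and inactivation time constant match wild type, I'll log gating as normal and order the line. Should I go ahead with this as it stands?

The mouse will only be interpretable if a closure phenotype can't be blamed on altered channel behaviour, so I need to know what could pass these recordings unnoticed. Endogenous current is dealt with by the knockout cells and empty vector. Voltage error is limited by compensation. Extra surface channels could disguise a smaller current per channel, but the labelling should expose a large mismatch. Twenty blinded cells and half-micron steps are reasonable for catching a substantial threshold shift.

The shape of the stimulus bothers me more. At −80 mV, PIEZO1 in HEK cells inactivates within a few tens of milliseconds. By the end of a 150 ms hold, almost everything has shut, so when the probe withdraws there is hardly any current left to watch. But why have the channels shut? Calling the decay inactivation assumes that force stays constant, and a stationary probe fixes only displacement. If the cell relaxes beneath it, channels can close simply because the stimulus fades, and a mutant that inactivates poorly could still give a normal time constant.

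How much this matters can't be calculated from my protocol. There is limited experimental evidence that poking can understate, or miss, inactivation defects that are plain under pressure clamp. Labs' results are mixed and the cause is unsettled, so I need to check it for this deletion. Otherwise I risk crediting position for a phenotype caused by extra calcium entry.

I'll hold the order and compare both constructs by cell-attached pressure clamp, even if the pokes match. I'll measure the current remaining after 500 ms of near-saturating suction, and the response to a test pulse straight after a milder conditioning step, since inactivated channels resist reopening. If both match wild type too, I'll order the line.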